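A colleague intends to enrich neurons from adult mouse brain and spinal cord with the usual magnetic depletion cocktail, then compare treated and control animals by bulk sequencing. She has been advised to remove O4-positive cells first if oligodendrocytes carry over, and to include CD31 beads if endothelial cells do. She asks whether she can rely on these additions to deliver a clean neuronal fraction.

She can rely on anti-O4 to reduce oligodendrocyte carryover, though some contamination will remain. In badly contaminated brain plus cord preparations, expect purity to improve by around 15 percentage points. CD31 beads are worth trying, but there is no established figure for their benefit.

She may need neither, because the cocktail performs differently from lab to lab and can reach 90% purity unaided. One trial preparation will decide. She should measure Olig2, Cldn5, Pecam1, Kcnj8, Aif1 and Gfap against Map2 by RT-qPCR, before and after separation. She should also record cell and RNA yields, adopting a single low-input library method throughout if RNA is under roughly 100 ng.

If all six markers plunge, the cocktail suffices. If Olig2 holds up, she should put the anti-O4 depletion first. If endothelial markers hold up, she should divide a suspension and give one portion 10 µL of CD31 MicroBeads with its 20 µL of anti-biotin MicroBeads, for 12 minutes at 2–8°C. Every extra cycle in Ct(Cldn5) − Ct(Map2) roughly halves relative endothelial signal. A clear rise with workable recovery means keeping the beads, and no rise means dropping them.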